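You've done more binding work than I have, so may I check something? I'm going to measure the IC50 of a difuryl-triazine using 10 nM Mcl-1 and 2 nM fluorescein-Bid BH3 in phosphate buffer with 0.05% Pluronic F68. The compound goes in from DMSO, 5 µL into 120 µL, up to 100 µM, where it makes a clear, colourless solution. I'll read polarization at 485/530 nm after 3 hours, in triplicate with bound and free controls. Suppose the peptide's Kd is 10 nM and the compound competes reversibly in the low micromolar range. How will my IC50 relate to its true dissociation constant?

With an aromatic compound at up to 100 µM, I first wonder whether it could distort the optical signal and imitate displacement. It would need to absorb or fluoresce at your wavelengths, scatter light, or interact with the probe. A colourless solution at the top concentration has little absorption at 485 or 530 nm, so filtering and fluorescence are unlikely. It is also clear, contains detergent, and competes well below that concentration. I would take the curve as real displacement.

That leaves the competition arithmetic. With 10 nM Mcl-1, 2 nM peptide and a Kd of 10 nM, about 0.95 nM peptide is bound before you add compound. At the midpoint, about 0.48 nM is bound and 1.52 nM is free, which requires about 3.1 nM free Mcl-1. The remaining 6.4 nM of protein is occupied by compound. The ratio of free compound to its dissociation constant is therefore 6.4/3.1, or just over two.

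Nanomolar protein barely depletes a micromolar compound, and three hours should be ample for equilibration. The simple Cheng–Prusoff factor of 1.2 undercorrects here because it ignores the protein's excess over the peptide.

Your IC50 should be roughly twice the true dissociation constant, so an IC50 of 4 µM would correspond to about 2 µM.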